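Blisters appear on BeHAPe cells, a human line used for sodium channel recording, when they are pipetted hard or resuspended in fresh medium. An unintended mutation probably makes them so touchy. Electrodes then seal poorly, so the cells need conditioned medium and gentle dispersal.

I also read that bringing a pipette onto a cultured neuron launches a calcium wave, making some neighbours fire too readily. Recordings overstate their excitability unless one waits five to ten minutes. In both cases, getting cells ready changes them.

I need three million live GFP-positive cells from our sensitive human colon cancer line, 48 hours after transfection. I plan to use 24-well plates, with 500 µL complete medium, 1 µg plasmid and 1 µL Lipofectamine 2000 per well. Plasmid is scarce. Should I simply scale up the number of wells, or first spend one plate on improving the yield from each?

Scaling up assumes that yield is a fixed property of the line. But my complexes, like those pipettes, are a stimulus. Lipofection can trigger caspase-dependent apoptosis, so I might waste half of every added well. Unlike the neurons, these cells won't recover with time, and kind medium alone may not protect them.

I will spend the plate on testing Q-VD-OPh, since inhibiting caspases can lift both survival and the percentage expressing. Triplicate wells will get 10, 30 or 100 µM, starting 20 minutes before the complexes and continuing to harvest, alongside matched DMSO and untransfected controls. Only the top dose has evidence behind it. I will combine floating and attached cells, count the green ones that exclude dye, and use the lowest dose giving the full benefit.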